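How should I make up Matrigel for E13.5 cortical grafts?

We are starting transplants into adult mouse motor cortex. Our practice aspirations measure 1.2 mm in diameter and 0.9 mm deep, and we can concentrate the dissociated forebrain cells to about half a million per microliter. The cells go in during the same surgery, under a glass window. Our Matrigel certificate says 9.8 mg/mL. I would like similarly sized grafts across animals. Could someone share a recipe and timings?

Use one volume of Matrigel to four of medium, for example 10 µL plus 40 µL. With your bottle, that gives just under 2 mg/mL.

This will look too weak, because general instructions put a firm gel at 3-4 mg/mL or above. However, such a dense suspension sets adequately inside a small cortical cavity. Going richer as a precaution works against the consistency you want: at 1:2 or 1:3, graft size tends to vary and spaces often appear between graft and host. At 1:5, expect smaller grafts, though possibly better vascularization. A softer matrix may let cells spread more freely, but that explanation is unproven.

On the day, work in this order.

1. Write down the lot and its concentration, then take up the pellet in ice-cold 1:4 carrier at your planned density. This formulation also contains VEGF at 20 ng/mL and methylprednisolone, although it is unclear how much either matters.
2. Irrigate the lesion until it no longer bleeds, which typically takes 5-20 minutes.
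3. Calculate the fill as π × radius² × depth. Yours is π × 0.6² × 0.9 = 1.02 µL. The level will drop as surrounding cortex absorbs liquid, so expect a top-up of about 0.5 µL.
4. Leave it for 10-30 minutes to set, then seal on the glass. A runny mix at ten minutes may just need longer.

Support for this recipe is limited and experience differs among labs, so run a few mice each at 1:3, 1:4 and 1:5. After about two weeks, compare graft area and its spread between animals, contact with the host, and how uniformly the cells are distributed. Also measure vessel density relative to the contralateral side, because the fullest graft may not have the most vessels. Should you find set grafts with gaps, test a thinner mix before a thicker one.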